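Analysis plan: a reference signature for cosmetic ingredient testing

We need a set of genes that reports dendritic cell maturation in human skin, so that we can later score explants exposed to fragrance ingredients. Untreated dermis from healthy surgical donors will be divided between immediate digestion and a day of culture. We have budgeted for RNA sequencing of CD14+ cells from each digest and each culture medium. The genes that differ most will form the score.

Both samples will be sorted as CD14+CD1c+ after autofluorescent cells are excluded. Essentially only this CD14+ subset leaves the dermis, while digests also contain CD1c− macrophages. With CD14 alone, our score would partly measure macrophage absence and call it maturation. Each preparation will have its own fluorescence-minus-one control, and dim CD1c positives will be kept. Because laboratories disagree about this split, we will first digest spent explants to verify that CD1c− cells stay behind, and culture sorted CD1c− cells for 24 hours to verify that they remain negative.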